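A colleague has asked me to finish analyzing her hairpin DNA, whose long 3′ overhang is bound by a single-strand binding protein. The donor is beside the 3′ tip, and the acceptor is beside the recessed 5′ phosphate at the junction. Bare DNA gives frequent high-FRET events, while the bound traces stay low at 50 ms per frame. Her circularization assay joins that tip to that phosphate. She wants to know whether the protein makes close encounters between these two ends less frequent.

Could the low signal mislead me? It could if I were claiming that the overhang never folds back, because a tip can reach the duplex at a place the acceptor barely senses. I would then need to compare acceptors at several depths. But she is asking about two specific ends, and the dyes already sit beside them. A visit farther down the stem is not the encounter she wants counted, so the existing labels are the right ones.

I will go ahead with the ordinary analysis. I will select single molecules with both dyes active, correct the intensities, and cut each trace at the first bleaching step. Using the high state of bare DNA to set one threshold, I will count entries into that state and divide by the total time spent below it, separately for bare and bound molecules. Repeats from different days will give the uncertainty.

If the bound rate is lower, I will write that the protein reduces detectable encounters between the two ends, noting that events much shorter than a frame could be missed.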